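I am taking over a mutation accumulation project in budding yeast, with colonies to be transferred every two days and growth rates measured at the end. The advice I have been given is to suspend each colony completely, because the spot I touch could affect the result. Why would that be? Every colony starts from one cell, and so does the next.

That one cell comes from somewhere in a gradient of nutrients and oxygen. In E. coli on LB agar, repeated center picking gives slower-growing, more stress-tolerant lines than edge picking. The cause is unsettled. The edge may select for speed and the center for survival, or starved central cells may acquire more or different mutations. Mixing samples cells by abundance either way.

The effect is untested in yeast, so I'll control position without presuming that outcome. Every 48 h, I'll take the colony nearest a mark made before spreading, suspend it completely, and plate from the mixture.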